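A yeast biologist would naturally assume that if the standard stress granule markers reach the pellet, their companions do too. Yet a protein that visibly clusters under mild heat can be missing, probably because it lets go during lysis.

An immunologist might likewise trust Accutase, a supposedly gentle enzyme mixture, to detach macrophages. But prolonged warm treatment lowers staining of their surface marker CD11b, probably by cutting it. Both scientists recover their sample minus something vulnerable.

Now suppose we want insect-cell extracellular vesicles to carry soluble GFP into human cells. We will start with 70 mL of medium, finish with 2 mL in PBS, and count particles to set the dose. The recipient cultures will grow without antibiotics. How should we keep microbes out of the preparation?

Whatever clean-up we choose, loose cargo has to survive it, and recovering the carrier won't prove that it has. Our particle count resembles those granule markers, and our GFP the missing partner or clipped CD11b. Lose it, and we would dismiss the vesicles as poor couriers.

You might reach for a final filter. With concentrated baculovirus, that can severely cut protein delivery while barely touching titre, probably by shearing the envelope. Whether vesicles suffer equally is unknown. So filter the dilute medium at 0.45 µm, concentrate aseptically and culture a sample, since sterility isn't guaranteed. Accept a later filtration only if filtered and unfiltered portions deliver equal GFP at matched, non-saturating doses.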